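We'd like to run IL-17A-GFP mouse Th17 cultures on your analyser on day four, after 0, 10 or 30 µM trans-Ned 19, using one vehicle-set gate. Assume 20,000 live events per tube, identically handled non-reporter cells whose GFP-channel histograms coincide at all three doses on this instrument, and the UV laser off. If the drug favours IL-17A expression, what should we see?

Sharing a cutoff across treatments can mislead when something other than the label shines into its channel. In protein spectroscopy, extra emission, probably from ionized tyrosines, can make a buried tryptophan seem exposed. Trans-Ned 19 can similarly contribute to the GFP channel despite an unused UV laser, producing a false dose response unless each dose is gated on its own treated negatives.

For that to happen, though, the drug must move the negative population. On your stated conditions, it stays put at every dose, so separate gates would all land in the same place. Go ahead with the common gate. Expect a constant false-positive rate, about 0.5% with a 99.5th-percentile cutoff, and a higher GFP-positive fraction wherever the drug induces the reporter.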